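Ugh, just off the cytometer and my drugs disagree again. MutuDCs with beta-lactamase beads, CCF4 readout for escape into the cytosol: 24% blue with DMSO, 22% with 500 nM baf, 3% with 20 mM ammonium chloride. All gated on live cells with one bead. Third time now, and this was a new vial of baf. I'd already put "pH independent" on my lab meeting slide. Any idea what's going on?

My bet is incomplete neutralisation by baf. Even 500 nM can leave mild acidification, which may be enough for escape. This varies between systems, so check yours. Ammonium chloride also swells compartments and alters trafficking, and it could be disturbing the readout.

Next run, measure phagosomal pH throughout the chase with calibrated FITC/Alexa 647 beads, pretreating with baf for 30 to 60 minutes. Compare each drug with its own starting value as well as DMSO. A dip with baf that ammonium prevents keeps pH in play, while equal pH with both drugs points to another ammonium effect. Try both drugs together too, because baf limits ammonium trapping, so restored escape would implicate swelling.

Alongside, add ammonium chloride only during CCF4 loading and development. If blue cells still vanish, suspect the readout, and confirm in cells expressing cytosolic beta-lactamase.

For now, make the slide "bafilomycin insensitive, ammonium chloride sensitive". The baf result supports at most "strong acidification is not required".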